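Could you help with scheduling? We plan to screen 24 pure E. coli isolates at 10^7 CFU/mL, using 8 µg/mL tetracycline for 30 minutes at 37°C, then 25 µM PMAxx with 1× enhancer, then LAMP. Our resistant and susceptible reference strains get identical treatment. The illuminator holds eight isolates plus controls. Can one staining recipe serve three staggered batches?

Before timing anything, I looked at whether your drug could distort the readout, since a treatment can alter dye entry without altering survival. After ampicillin, the enhancer can wipe out the signal from resistant cells, possibly through wall stress, and they get called susceptible.

You're using only tetracycline, though, which targets translation. At your settings, the enhancer is what separates susceptible from resistant cells, so keep it throughout and read signal loss as presumptive susceptibility.

Start the batches 25 minutes apart. Give each its 30 minutes of drug, 10 minutes with dye in darkness, and 10 minutes of light on ice, with your usual controls. The illuminator will be free whenever you need it.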